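When you silence C. elegans neurons with HisCl1 to test their role in learning, relying only on the most specific line can make you dismiss a neuron that matters. In aversive butanone learning, histamine leaves learning intact when HisCl1 is driven in AIA by the short ins-1 promoter or ttx-3 intron 7. Yet it nearly abolishes learning in a gcy-28d line expressing in AIA and several other neurons. AIA-directed knockdown of HisCl1 in that line restores learning.

One possible explanation is that other neurons must be silenced along with AIA. Alternatively, the restricted drivers may silence AIA less completely. Chronic, nearly AIA-specific silencing with gcy-28d::unc-103(gf) strongly impairs learning, which could reflect stronger silencing, longer silencing or undetected expression elsewhere. Whatever the cause, normal learning in a restricted line does not exclude AIA.

A specific line is still right when it already gives a controlled, histamine-dependent defect. It is also right for asking whether acutely silencing one neuron alone blocks learning, provided you verify the silencing. AIA inactivation increases reversals, so compare the restricted line's reversal rates with and without histamine. An increase suggests that the channel works but does not prove complete silencing. If the line barely responds, try stronger expression first.

The advantage of a broad line is not established for other neurons, odors or tasks. In those settings, verify silencing and compare a broader driver before ruling a neuron out.

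For AIA in aversive butanone learning, include a broad gcy-28d::HisCl1 line and record where it expresses. One working recipe is to inject at 5 ng/µL and integrate. Condition animals without food for 90 minutes in 1 mM butanone with 10 mM histamine, alongside no-odor and no-histamine controls. Wash them and test chemotaxis on histamine-free plates. Require normal learning without histamine and normal attraction after histamine alone.

The broad line cannot by itself identify the responsible cells. One way to subtract AIA is to express sense and antisense HisCl1 RNA from the long ins-1 promoter, injecting the two plasmids at equal concentrations. Because double-stranded RNA can spread, target a coexpressed GFP the same way and check which cells lose fluorescence. This control can miss knockdown in faintly labeled cells such as ASI.

Keep the broad line, and test AIA's contribution by knocking down HisCl1 in AIA and asking whether learning returns despite histamine during conditioning.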